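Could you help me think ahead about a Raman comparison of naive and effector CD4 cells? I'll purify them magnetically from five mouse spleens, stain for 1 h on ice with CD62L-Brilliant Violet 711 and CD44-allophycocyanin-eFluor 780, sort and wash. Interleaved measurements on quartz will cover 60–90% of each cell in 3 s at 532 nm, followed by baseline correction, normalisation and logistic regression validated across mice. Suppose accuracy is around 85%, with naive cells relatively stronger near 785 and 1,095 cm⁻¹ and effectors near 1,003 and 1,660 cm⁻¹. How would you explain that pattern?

The sorting dyes deserve a check because they track the classes exactly. With 532 nm excitation, shifts of 785–1,660 cm⁻¹ fall at about 555–584 nm. The tandems emit near 711 and 780 nm, and even uncoupled allophycocyanin emits near 660 nm, around 3,650 cm⁻¹. The violet polymer is barely excited. Little fluorescence should therefore reach the fingerprint region, and a smooth tail would not create these four bands.

Raman scattering from the labels is also unlikely to explain them. Roughly 100,000 bound conjugates weigh about 0.05 pg, against tens of picograms of cellular protein. Enhanced chromophore scattering might add small features, particularly near 1,600 cm⁻¹, but would not reproduce paired DNA and protein changes.

The biological difference is much larger. Growth from roughly 6 to 8 µm in diameter more than doubles cell volume, while DNA content stays fixed outside replication. Sampling 60–90% of each cell should capture that shift.

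The pattern most likely reflects a higher nucleus-to-cytoplasm ratio in naive cells and more cytoplasmic protein in effectors. The 785 and 1,095 cm⁻¹ bands arise from nucleic acid bases and phosphate backbone, 1,003 cm⁻¹ from phenylalanine, and 1,660 cm⁻¹ mainly from amide I. After normalisation, stronger DNA bands mean a larger DNA fraction, without implying more DNA per cell. Accuracy near 85% is plausible for these overlapping populations.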